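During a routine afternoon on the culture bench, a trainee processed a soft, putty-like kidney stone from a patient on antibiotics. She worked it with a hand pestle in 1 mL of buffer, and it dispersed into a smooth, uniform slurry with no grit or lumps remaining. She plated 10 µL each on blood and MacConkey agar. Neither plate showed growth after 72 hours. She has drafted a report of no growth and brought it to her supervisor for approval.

Approve the report, with the usual statement that the detection limit is about 100 colony-forming units per mL under these culture conditions. Hand grinding causes trouble when it leaves coarse pieces that probably hold back the few surviving organisms, pushing a low count down to zero. Brief bead beating helps by reducing those pieces to a slurry. This specimen had already dispersed completely, so there were no such pieces to break open. Her preparation did its job, and there is no reason to repeat it with beads.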